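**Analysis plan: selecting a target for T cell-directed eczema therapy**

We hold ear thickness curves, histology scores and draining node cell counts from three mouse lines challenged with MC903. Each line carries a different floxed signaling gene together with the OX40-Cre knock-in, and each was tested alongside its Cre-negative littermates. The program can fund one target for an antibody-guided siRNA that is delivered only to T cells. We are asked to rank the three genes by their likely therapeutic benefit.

The ranking will use protection measured in hosts with unmodified skin. OX40-Cre recombines extensively in healthy epidermis and follicles, so the existing data reflect potential gene loss in both keratinocytes and T cells. Ranking on those data could favor a gene that acts in cells the drug never reaches.

1. We will quantify deletion of each allele in sorted keratinocytes and T cells. Evidence for epidermal deletion rests on reporter imaging and a single floxed gene, and sensitivity varies among alleles.
2. Existing results will count only where keratinocytes remain unrecombined, or where loss in them demonstrably leaves the outcome unchanged.
3. For the other genes, irradiated, congenically marked, Cre-negative hosts will receive Cre-positive flox/flox or Cre-positive wild-type marrow. Challenge will follow eight to twelve weeks later, once chimerism is confirmed.
4. The ranking statistic will be the difference in mean ear swelling between donor genotypes, with its confidence interval.
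5. Mutant and control hosts given wild-type marrow will reveal protection arising from the skin, which will earn no credit.

The leading candidate must also protect after transfer of purified T cells before it is funded.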